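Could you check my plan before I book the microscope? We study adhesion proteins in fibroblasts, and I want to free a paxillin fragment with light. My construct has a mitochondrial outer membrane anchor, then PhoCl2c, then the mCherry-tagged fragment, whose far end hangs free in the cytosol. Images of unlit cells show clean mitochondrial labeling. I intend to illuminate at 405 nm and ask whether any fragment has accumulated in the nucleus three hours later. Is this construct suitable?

Keep your PhoCl2c construct and run the experiment as planned.

I would advise a redesign if you needed to break a load-bearing connection within seconds. Tension cannot be counted on to pull PhoCl or PhoCl2c apart quickly, so an unchanged cell would then tell you little. That job calls for the AsLOV2-Zdk2 pair, preferably with V416L, and weak 458 nm pulses. Your fragment hangs from one end and has three hours to diffuse away. Nothing in your plan relies on force speeding its release, and gradual, partial release is enough.

1. Make a matching construct with a noncleavable linker. Also make one that releases mCherry alone, since small proteins can enter the nucleus passively.

2. Choose cells with similar, moderate expression. Record mitochondrial, cytosolic and nuclear mCherry before illumination.

3. Try a short series of 405 nm exposures. Use the lowest dose that raises cytosolic mCherry while leaving the noncleavable cells healthy, with normal mitochondria.

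4. Give all three constructs that dose, and keep unlit cells of each to measure background release.

5. Image every few minutes at first, and then occasionally until three hours. Judge release by mCherry leaving the mitochondria. Loss of green fluorescence alone does not show that the pieces have separated.

6. Subtract background and calculate each cell's nuclear-to-cytosolic ratio, excluding mitochondria from the cytosolic region. Compare it with the baseline, the unlit cells and released mCherry alone.

7. Repeat on separate days, and treat each day's preparation as a replicate.

Expect some signal to remain on the mitochondria, because release is rarely complete. That does not undermine a question about where the freed fragment goes. If it becomes more concentrated in the nucleus than mCherry alone, and the noncleavable control stays put, you can read that as nuclear accumulation.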